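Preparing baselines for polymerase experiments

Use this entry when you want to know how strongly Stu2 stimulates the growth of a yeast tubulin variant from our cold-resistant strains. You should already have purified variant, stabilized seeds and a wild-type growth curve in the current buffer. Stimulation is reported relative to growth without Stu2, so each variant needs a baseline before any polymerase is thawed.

1. Titrate the pure variant from wild type's working range to well below it. Assembly-favoring tubulin may polymerize away from seeds at standard loadings, spoiling the baseline.
2. Fit growth rate against concentration. If the usable ranges do not overlap, compare slopes, which reflect apparent on-rates.
3. Only if every concentration fails, compare a 1:1 variant and wild-type blend with pure wild type at equal totals. Verify that the wild-type half cannot grow alone, so that growth implicates the variant.
4. Label such baselines as blends and repeat them, since this fallback is thinly tested.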